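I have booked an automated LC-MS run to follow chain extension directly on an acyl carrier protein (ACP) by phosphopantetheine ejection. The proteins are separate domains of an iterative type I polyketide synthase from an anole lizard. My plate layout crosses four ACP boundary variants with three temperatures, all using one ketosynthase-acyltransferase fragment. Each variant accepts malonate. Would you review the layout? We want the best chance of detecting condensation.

Give some wells on this first plate to *E. coli* holo-ACP, matched for holo concentration. All four variants are detached domains, so all could accept malonate yet fail with an active ketosynthase at every temperature. A naturally separate carrier offers another route to product, although rescue of your lizard enzyme is uncertain. Check each carrier's loading and the ketosynthase's priming, then compare acetoacetyl ejection signals against controls lacking active ketosynthase. If no carrier yields product, the ketosynthase fragment is also suspect, so move to the undivided synthase.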